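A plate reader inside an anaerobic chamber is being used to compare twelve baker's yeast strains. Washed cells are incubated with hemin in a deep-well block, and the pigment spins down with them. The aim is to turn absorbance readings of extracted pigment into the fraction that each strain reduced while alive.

Absorbance at 557 nm counts ferrous heme whenever it formed, so:

Signal = reduction during incubation + reduction during processing.

The usual 40% pyridine reagent makes the second term grow, probably by releasing cellular reductants. No established correction exists, so that term must be minimized. Since 10–20% gives fairly stable signals, even in alkali, wash pellets anaerobically with 10% pyridine in 0.2 M NaOH for 1–2 minutes. Spin immediately, transfer the supernatants, and only then raise pyridine to 20%. The reduced fraction is baseline-corrected A557 before dithionite divided by A557 afterward.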